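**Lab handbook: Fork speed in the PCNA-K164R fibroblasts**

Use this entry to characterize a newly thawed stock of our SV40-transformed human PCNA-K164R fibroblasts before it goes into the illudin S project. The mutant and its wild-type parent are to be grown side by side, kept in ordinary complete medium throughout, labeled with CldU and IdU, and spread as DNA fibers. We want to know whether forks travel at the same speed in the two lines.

A fiber track records only the DNA made while its label was present, so a pulse has to coincide with the behavior you want to measure. That matters after illudin S. In an SV40-transformed human fibroblast line, PCNA-K164R tracks are only slightly shortened straight after the drug, but are significantly shortened 3 h after washout, when wild-type tracks are not. Those experiments need 3 h in drug-free medium before IdU.

Here the cells see only ordinary medium and the labels. There is no drug response to wait for, and a gap would only make ongoing forks harder to identify.

1. Seed both lines so that they are subconfluent and growing on the day. Crowding reduces the number of replicating cells.
2. Warm the media and wash solution to 37 °C, because cooling slows forks.
3. Label with 25 µM CldU for 30 min. Stagger the dishes so that each gets exactly the same time.
4. Rinse quickly and add 250 µM IdU at once for 30 min. The tenfold excess outcompetes leftover CldU, and adjoining colors identify forks that ran through the changeover.
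5. Harvest in ice-cold PBS to stop synthesis. Lyse, spread, fix, denature and immunostain both lines together, so that handling differences do not pass for differences in speed.
6. On coded slides, measure well-separated tracks in which CldU runs directly into IdU. Leave out origins and terminations, since they do not represent one fork moving for a full pulse.
7. Convert IdU length to kilobases with the calibration for your spreading method, and divide by 30 min to obtain kb/min.
8. Repeat with independent cultures and compare their medians, because fibers from one dish are not independent replicates.

For this stock check, run the two pulses back to back and report the result as baseline fork speed.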